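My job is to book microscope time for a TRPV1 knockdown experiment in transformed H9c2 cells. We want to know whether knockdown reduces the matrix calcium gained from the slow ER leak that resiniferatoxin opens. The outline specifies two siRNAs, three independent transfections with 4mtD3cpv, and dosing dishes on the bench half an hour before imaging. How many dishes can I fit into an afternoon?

Before counting dishes, I notice that we are looking for a reduction in something that may be tiny already. Where removal nearly keeps pace with delivery, little accumulates, and if the control response is below detection, there is nothing visible to reduce.

ER reuptake probably keeps our matrix rise that small. Although 4mtD3cpv shows ATP responses, it misses this leak, so control and knockdown would look alike and we might dismiss TRPV1. Bench dosing adds a separate problem: in these cells, the rise has turned into a fall by 30 minutes.

The schedule therefore has to be built around live additions, one dish at a time, with the more sensitive mito-R-GECO1 transfected 48 hours earlier. Each dish needs a baseline, several minutes of agonist at one frame every 5 seconds, and a final 1 µM ionomycin. Allowing 20 minutes with handling gives twelve dishes in four hours, including vehicle controls. I'll book a pilot first, titrate resiniferatoxin up to 10 µM, and set replicate numbers from the size and scatter of that early rise.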